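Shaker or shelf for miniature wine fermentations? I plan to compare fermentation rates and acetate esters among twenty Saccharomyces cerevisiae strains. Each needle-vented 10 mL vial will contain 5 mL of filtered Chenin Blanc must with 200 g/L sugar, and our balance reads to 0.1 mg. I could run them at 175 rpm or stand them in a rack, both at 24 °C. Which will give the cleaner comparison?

People often doubt that such small fermentations can be followed by weight, but each will lose nearly half a gram, which your balance will resolve easily.

The real issue is that your options differ in more than mixing. Swirling a few millilitres continually renews the surface exposed to the headspace. Whatever dissolves there can become an extra treatment that you never meant to apply.

For yeast in must, that treatment is probably oxygen. Shaken vials tend to ferment faster, agree less well and finish with less acetic acid. They may also contain only about half as much of the higher alcohol acetates, so you could underrate your strains' aroma while losing the power to tell them apart.

Choose the rack. A static 5 mL is the most repeatable of the setups tested. Above all, avoid shaking a reduced fill, since at 3 mL acetic acid and acetaldehyde can far exceed wine levels while mean CO2 curves still resemble a larger shaken vessel's.

Experience elsewhere is mixed, so confirm the choice with four strains and six vials per strain under each option. For each trait, divide the standard deviation by the mean within each strain, and average over strains. Add these up separately for kinetics and metabolites, and use the option with the smaller totals.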